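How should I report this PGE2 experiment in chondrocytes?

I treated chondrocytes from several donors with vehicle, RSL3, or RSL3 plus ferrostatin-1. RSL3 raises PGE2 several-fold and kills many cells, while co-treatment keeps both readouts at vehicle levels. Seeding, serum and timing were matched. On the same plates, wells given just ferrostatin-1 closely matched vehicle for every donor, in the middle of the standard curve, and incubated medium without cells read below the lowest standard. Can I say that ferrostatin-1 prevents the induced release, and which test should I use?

Yes, you can, and the usual comparison of your three main groups will do.

This kind of rescue becomes ambiguous when ferrostatin-1 lowers prostaglandin output in healthy cells. Co-treated wells can then land at the vehicle level even though the inducer still raises PGE2 by the same factor. Your ferrostatin-only wells match vehicle, well within the measurable range, so that is not happening here. Vehicle is a sound baseline.

Your medium reading also settles where the PGE2 came from. Dying cells can appear to release an oxylipin when they merely stop consuming what the medium supplied, but your medium holds too little to explain the rise.

I would proceed as follows.

1. Convert the readings to concentrations, correct for dilution, and average technical replicates so that each donor contributes one value per condition.

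2. Take logs and run a repeated-measures one-way ANOVA on vehicle, RSL3 and co-treatment, with donor as the matching factor.

3. Test RSL3 against vehicle and co-treatment against RSL3, adjusting for the two comparisons. Back-transform the differences to fold changes with confidence intervals.

4. Give the ratio of co-treatment to vehicle with its interval as well. That shows how complete the rescue is, which a nonsignificant p-value cannot do.

5. Plot absolute concentrations for each donor, including the controls you already collected, and put the cell death results alongside.

Provided the intervals bear out your description, you could write, "RSL3 increased PGE2 release from chondrocytes. Ferrostatin-1 prevented this increase without altering basal release, consistent with ferroptosis dependence."

The normal limits of a drug rescue apply. Ferrostatin-1 blocks lipid peroxidation and death together, so avoid saying that death itself is required. A second inducer and a genetic rescue would strengthen a broader mechanistic claim, but the statement you asked about needs no further experiment.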